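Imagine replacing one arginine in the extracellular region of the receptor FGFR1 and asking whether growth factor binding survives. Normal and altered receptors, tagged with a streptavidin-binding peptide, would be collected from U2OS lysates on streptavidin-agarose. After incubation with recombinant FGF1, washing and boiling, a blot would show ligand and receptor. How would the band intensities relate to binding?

First run the ligand over empty resin at your intended dose and washes. Boiling releases receptor-bound ligand, R, and bead-bound ligand, B, so the band measures R + B. For recombinant FGF1 on streptavidin-agarose, B is large, for reasons still unexplained. Even when R is zero, a band appears.

Empty resin estimates B, giving binding = (band − B) ÷ captured receptor. This difference is dependable only when B is far below the wild-type band. If FGF1 fails that test, measure FGF2 binding instead, with its own empty-resin control. If FGF1 is indispensable, try other blocking, washes or supports and retest.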